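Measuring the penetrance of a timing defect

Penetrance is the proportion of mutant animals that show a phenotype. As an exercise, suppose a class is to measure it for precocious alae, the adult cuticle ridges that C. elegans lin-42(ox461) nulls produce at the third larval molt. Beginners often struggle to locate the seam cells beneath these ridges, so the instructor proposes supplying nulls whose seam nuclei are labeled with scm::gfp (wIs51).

Change the label to elt-5::his-24::mCherry (gaIs233), or supply unlabeled nulls. Either way, essentially every ox461 larva makes early alae. With wIs51 almost none does, so the class would mistake a highly penetrant defect for a rare one. The skin reporter mlt-10::gfp (mgIs49) also lowers penetrance in this null, to roughly a quarter.

Raise well-fed larvae at 20°C, identify the third molt by vulval invagination, and grade at least 20 under differential interference contrast as having absent, partial or complete ridges. Adopt any other mutant and reporter pairing only after it matches the unlabeled mutant.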